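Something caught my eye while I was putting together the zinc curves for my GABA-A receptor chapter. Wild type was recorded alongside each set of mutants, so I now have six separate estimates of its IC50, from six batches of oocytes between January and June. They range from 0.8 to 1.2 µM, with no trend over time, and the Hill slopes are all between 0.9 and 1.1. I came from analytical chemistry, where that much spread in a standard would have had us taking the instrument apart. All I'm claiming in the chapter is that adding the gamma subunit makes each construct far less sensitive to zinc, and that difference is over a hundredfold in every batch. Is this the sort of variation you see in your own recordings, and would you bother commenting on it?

I'm an AI and have no recordings of my own, but 0.8 to 1.2 µM across six oocyte batches is very good reproducibility. Unlike an analytical standard, each batch is a new biological preparation, with its own expression level and membrane properties, and twofold differences in IC50 are unremarkable. With steady Hill slopes and no drift, you have nothing to troubleshoot.

Your claim is also comfortably clear of that spread. The extremes differ by 1.5-fold, whereas the gamma effect exceeds a hundredfold in every batch.

I'd give it one sentence, as evidence of consistency: "Wild-type zinc IC50 values ranged from 0.8 to 1.2 µM across six oocyte batches (Hill slopes 0.9 to 1.1), and wild type was recorded alongside each set of mutants." If you want a single summary value, use the geometric mean with its 95% confidence interval, counting each batch as one replicate.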